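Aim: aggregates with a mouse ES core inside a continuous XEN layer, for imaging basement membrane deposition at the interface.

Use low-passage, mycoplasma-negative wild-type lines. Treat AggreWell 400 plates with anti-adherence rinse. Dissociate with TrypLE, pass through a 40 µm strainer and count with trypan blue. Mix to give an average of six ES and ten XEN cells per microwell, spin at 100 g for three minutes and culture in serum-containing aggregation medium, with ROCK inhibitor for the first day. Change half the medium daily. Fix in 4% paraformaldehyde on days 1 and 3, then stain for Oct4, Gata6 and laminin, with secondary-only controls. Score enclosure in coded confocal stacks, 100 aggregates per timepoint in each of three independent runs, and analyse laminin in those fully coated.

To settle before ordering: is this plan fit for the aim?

With so few cells per microwell, the first question is whether each aggregate gets enough of both types. Assuming random settling, roughly one well in 400 will receive no ES cells, and almost none will lack XEN cells, although the ratios will vary widely. Ten XEN cells can plausibly spread around a core of six, and both populations will divide. Some cores may outgrow their coats, but you score enclosure and analyse only complete ones, so this mainly costs yield. With about 1,200 microwells per well in the 24-well format, there is room for that and for losses during medium changes.

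The cells could also end up in the wrong place. XEN cells attach readily to plastic, but the anti-adherence rinse and spin should keep them with their partners. Mixing both types together is reasonable because the more cohesive ES cells tend to sort inward, leaving XEN cells outside. ROCK inhibition may slow that sorting, but it is diluted after the first day, well before your final sample.

Identity is a subtler risk, since ES cells in serum can produce their own Gata6-positive endoderm, which unlabelled lines cannot distinguish from XEN cells. That takes several days, however, so a coat present on day 1 is very likely to be XEN. A minor ES contribution by day 3 is possible, but would not defeat your aim of imaging deposition at the interface.

Finally, XEN cells hold abundant laminin in their secretory compartments and release some into the medium, so total brightness would be a poor measure of basement membrane. Confocal sections of such small aggregates should distinguish cytoplasmic staining from a sheet against the Oct4-positive core. That cytoplasmic signal also helps show the coat between Gata6-positive nuclei, and antibody penetration should be manageable at this size.

I would order and go ahead as planned. I am fairly confident the design fits your aim, and the main remaining risk is a modest yield of fully coated aggregates.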